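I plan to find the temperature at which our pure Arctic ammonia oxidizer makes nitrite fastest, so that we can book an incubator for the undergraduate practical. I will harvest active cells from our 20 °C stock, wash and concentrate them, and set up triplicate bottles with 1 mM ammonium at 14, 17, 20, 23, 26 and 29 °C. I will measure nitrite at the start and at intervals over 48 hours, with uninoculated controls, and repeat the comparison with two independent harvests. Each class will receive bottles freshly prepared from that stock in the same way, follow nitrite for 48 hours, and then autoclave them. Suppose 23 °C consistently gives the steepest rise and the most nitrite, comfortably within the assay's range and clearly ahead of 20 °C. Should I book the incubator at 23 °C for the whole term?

An ammonia oxidizer can make nitrite fastest at a temperature where it cannot keep growing. Concentrated cells bring their enzymes with them, and a slow-growing Arctic organism will probably divide little in two days, so your comparison mostly measures the activity of existing cells. Warmth could speed that activity while causing damage that would show only after weeks or several transfers.

Would any of your students' cells be warm for that long? Each class gets fresh bottles from the 20 °C stock, follows them for 48 hours and destroys them. Although the incubator runs all term, no cell spends longer in it than those in your trial did. Any decline within those hours is already included in your curves, and later damage cannot pass to the next class. Your trial measures just what the practical needs.

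The ranking itself also looks trustworthy. Washing removes carried-over nitrite, the starting sample accounts for what remains, and the uninoculated bottles reveal chemical background. In a pure culture there are no nitrite oxidizers to consume the product. Running out of ammonium or oxygen could flatten the curves and make the endpoints converge, but you are sampling along the way, and in your scenario 23 °C wins on both slope and final amount, within the assay's range. Agreement between independent harvests makes one unusual batch an unlikely explanation.

The true peak might lie a degree or two to either side, given your three-degree spacing, but locating it more exactly would add little to a class exercise. The stock's activity may also vary somewhat over the term, which is more likely to change the size of the signal than the best temperature for producing it.

Yes, with that result I would confidently book 23 °C for the whole term, with the stock staying at 20 °C as you have planned.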